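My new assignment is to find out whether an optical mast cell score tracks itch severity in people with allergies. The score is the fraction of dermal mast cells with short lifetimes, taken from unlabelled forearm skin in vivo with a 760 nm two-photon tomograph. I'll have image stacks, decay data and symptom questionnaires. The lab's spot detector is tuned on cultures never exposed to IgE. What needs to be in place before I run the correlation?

The score only means something if I can see both kinds of cell. In our sort of culture, long-lifetime cells are the brighter ones. In living dermis, short-lifetime presumed mast cells are brighter by roughly two and a half times. Missing the dim ones would inflate the score, and uneven losses between people could distort the correlation. Actual losses aren't established, and evidence for the reversal in allergy is thin compared with healthy forearm, so I need a pilot in our own participants, covering their skin tones.

1. I'll acquire at 40–50 mW, matched to depth, with 6.8-second frames, 410–680 nm detection and 7×7 binning.
2. I'll search around capillary loops at 80–120 µm for granular cells about 10 µm wide, and inspect gaps in the collagen second-harmonic image for faint ones.
3. I'll fit two exponentials and take the amplitude-weighted mean lifetime. My starting groups are below 800 ps and above 1,000 ps, subject to our histogram.
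4. I'll compare the groups' binned counts at matched depth and power. This matters most. Anything detected is above threshold by definition, so I need to see whether the dimmer distribution runs into the threshold or background.
5. If it does, I'll hold power at a safe level and try a lower threshold, more binning or longer exposure, the last with its own safety check. None is known to bring back real mast cells.
6. I'll check every new object's size, shape, granularity and lifetime. Elastin, near 1,600 ps, dendritic cells or dim macrophages could lower the score and look like a successful correction.

Even then, cell identity in living skin is unconfirmed, and I can't call the score a measure of activation.

If the faintest cells have plenty of margin, I'll keep the detector and run the correlation. If not, I'll adjust for the dim group, and if scores shift I'll report them and the correlation as setting-dependent.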